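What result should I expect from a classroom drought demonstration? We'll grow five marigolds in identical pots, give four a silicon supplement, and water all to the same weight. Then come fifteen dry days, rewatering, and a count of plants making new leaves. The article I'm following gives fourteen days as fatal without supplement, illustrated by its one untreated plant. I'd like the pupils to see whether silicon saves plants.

Unequal starting moisture is what people usually ask about, but watering to the same weight deals with that.

I'd look at the number you're accepting without measuring it. Lock an uncertain input at the wrong value, and the answer shifts to compensate, often quite believably. In muscle MRI, fixing water's free diffusion rate too high makes the fitted fibres too thin, although their diameters still look realistic.

Your locked input is 100% death without silicon. If the true figure is lower, the supplement's benefit grows to fill the gap, and the class learns that silicon saved plants that needed no saving.

So I can't promise you a dead control. One dead plant is compatible with anything up to 95% survival, and adding a day doesn't settle it. A slightly harsher version of a "fatal" stress can leave half alive, though nobody knows how often. If your plants each have even odds and silicon does nothing, the control will die half the time, and at least two treated plants will recover 69% of the time. Don't present that pattern as protection.

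Plan for untreated survivors instead. Draw lots to put at least six plants in each group, and dry them side by side. Even six survivors against three would be inconclusive (one-sided p = 0.09), so if you have room, grow about 26 per group, enough to separate 90% survival from 50%.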